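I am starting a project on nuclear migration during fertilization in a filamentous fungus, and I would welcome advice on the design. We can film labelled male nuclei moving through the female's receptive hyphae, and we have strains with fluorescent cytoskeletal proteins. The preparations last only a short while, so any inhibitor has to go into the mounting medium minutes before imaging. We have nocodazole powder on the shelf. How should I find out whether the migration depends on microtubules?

Most people would borrow the budding yeast dose of about 50 µM and see whether the nuclei stop. That can be severalfold too little. In Podospora anserina, bundles withstand 175 µM, and immediate, nearly complete loss requires about 350 µM. Any bundles left could carry nuclei and make migration look independent of microtubules. Plan to titrate into the hundreds of micromolar.

First, dissolve the powder at 10 mg/mL (33 mM) in DMSO, with gentle warming if necessary. Solvent percentage equals 100 times the final concentration divided by the stock concentration, so weak stocks bring too much DMSO.

Second, prepare your top dose, 350 µM, with 10.5 µL of stock per mL of finished medium. Match the roughly 1.1% DMSO in controls. Nocodazole dissolves poorly in water, so mix it fresh and inspect it for crystals.

Third, and most importantly, mount a fluorescent-tubulin strain in a roughly twofold series from 30 to 350 µM. Keep the cell type, mounting method and delay you will really use, since receptive hyphae can have thicker bundles than vegetative ones. Choose the lowest dose that clears them in time.

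Fourth, image tubulin and nuclei together, for example by crossing histone-mCherry males with tubulin-GFP females. In Podospora, mount about four hours after adding spermatia. Without the tubulin channel, continued migration settles nothing.

Fifth, measure the proportion of nuclei that migrate, their leading-edge speed and their greatest length across entire movies, so that normal pauses at septa are not counted as arrest.

Finally, check specificity. Look for recovery after washout and for leading edges following bundles in untreated cells, and test actin separately with latrunculin B.

The high requirement is thinly documented, its cause is untested, and labs report mixed results. Your fungus may need much less, so check it with the dose series before adopting any number.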